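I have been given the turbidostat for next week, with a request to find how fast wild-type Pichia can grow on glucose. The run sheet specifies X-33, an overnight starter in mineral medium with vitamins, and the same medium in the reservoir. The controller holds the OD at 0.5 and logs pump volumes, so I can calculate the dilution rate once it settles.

Ordinarily I would call the steady dilution rate the maximum growth rate, but here it could just reflect slow histidine synthesis. Despite its wild-type label, X-33 has a defective His4 (C557G), and continually pumping in histidine-free medium cannot relieve that. I will put 40 mg/L filter-sterilized L-histidine in the starter, vessel and reservoir, then check that 80 mg/L gives no faster growth. That gives me X-33's own maximum. Because it also inherited over 70 other mutations from GS115, I will run Y-11430 (CBS7435) for the wild-type figure.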